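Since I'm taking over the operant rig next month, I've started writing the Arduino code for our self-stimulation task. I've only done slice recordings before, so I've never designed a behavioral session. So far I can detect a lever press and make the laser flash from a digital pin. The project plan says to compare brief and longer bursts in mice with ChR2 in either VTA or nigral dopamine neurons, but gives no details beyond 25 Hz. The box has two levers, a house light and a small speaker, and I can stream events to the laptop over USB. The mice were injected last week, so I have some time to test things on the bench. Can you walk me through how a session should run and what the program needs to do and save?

I'd run daily 60-minute sessions with the house light on. Each active press delivers one laser train, while inactive presses are only recorded. Counterbalance the active side, and allow about four weeks after injection for expression.

Start with 5 ms pulses every 40 ms, at about 10 mW from the fiber tip. Train with one-second bursts, a brief tone and no lockout until responding stabilizes, usually within a week. Then drop the tone, which can itself support pressing, and compare, say, 5 and 25 pulses in counterbalanced blocks of three sessions. Finish with laser-off sessions or a lever reversal to confirm that stimulation drives pressing.

For the comparison, start with a one-second lockout from train offset. Without it, mice may press near their top speed for both bursts, while three seconds or more can suppress pressing for both. This varies between labs, so pilot each burst in each region using 10-minute blocks with lockouts of 0, 1, 3, 10 and again 0 seconds.

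Write the program as a state machine covering waiting, ready, stimulating, lockout and finished. Use millis() or micros(), since delay() makes you miss presses. Debounce for about 20 ms, require release between presses, and default the laser to off.

Stream every press, release, tone and train to a CSV with Arduino timestamps, flagging unrewarded presses during trains and lockouts separately. Save mouse, region, date, active side, stimulation settings, lockout, measured power and code version too.

On the bench, check pulses with a photodiode and oscilloscope, then simulate a full session with several thousand presses. Opening the serial port resets many Arduinos, so have yours wait for a start command.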